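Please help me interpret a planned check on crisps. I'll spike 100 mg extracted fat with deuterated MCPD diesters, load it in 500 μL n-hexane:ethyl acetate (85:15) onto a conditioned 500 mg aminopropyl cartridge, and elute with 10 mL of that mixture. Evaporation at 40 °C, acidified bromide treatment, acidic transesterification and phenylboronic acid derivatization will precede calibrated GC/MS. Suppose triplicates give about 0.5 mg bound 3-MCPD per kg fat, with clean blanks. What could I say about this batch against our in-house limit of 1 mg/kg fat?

The result is half the limit, so a wrong decision would require the method to miss more than half of the bound 3-MCPD.

One possible loss is on the aminopropyl cartridge, which is there to retain monoacylglycerols and might also hold back MCPD esters. Diesters have no free hydroxyl and elute readily with the triacylglycerols, and the deuterated diesters added beforehand correct for any loss. Monoesters are not covered by that correction, but with one hydroxyl they behave much like diacylglycerols, which this solvent elutes, whereas monoacylglycerols have two and stay bound. Ten millilitres is also many bed volumes. Monoesters would have to carry over half the total and be almost entirely retained to overturn the result. They are normally a minority in refined frying oils, and even complete loss of a 20% share would put the true value at only about 0.63 mg/kg.

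Glycidyl esters could inflate the result by forming MCPD during workup. The bromide treatment converts them to bromopropanediol esters, which are measured separately, and any small residual contribution would make the comparison conservative.

The batch, as sampled, can therefore be reported as containing about 0.5 mg bound 3-MCPD per kg extracted fat and meeting the in-house limit of 1 mg/kg fat, given ordinary measurement uncertainty. The figure expresses ester-bound material as 3-MCPD and does not cover free 3-MCPD or glycidyl esters.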